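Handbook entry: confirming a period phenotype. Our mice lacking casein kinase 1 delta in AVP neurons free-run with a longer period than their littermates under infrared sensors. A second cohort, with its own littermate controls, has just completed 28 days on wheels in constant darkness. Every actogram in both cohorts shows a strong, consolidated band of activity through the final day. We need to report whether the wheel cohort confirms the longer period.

A hasty report might reject this confirmation because the recording devices differ. That concern belongs to fragile rhythms, as in AVP Bmal1 knockouts, which usually stay weakly rhythmic under motion sensors but mostly lose wheel rhythms within about three weeks. Here every animal stays strongly rhythmic to the end, so the standard analysis applies.

1. Select the same days of darkness for all mice, because period can drift after release from a light cycle.
2. Run one chi-square periodogram per mouse over that span and take the peak as its period. A single long window is appropriate because the rhythm is present throughout.
3. Compare each estimate with the slope of activity onsets, which catches a wrongly chosen peak.
4. Calculate the mutant minus control difference and its confidence interval within each cohort, so that each has its own baseline.
5. Report confirmation if the wheel mutants also run longer. Period changes in robustly rhythmic mutants generally carry across assays. Results are not uniform between labs, so check agreement by placing our two estimates side by side.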